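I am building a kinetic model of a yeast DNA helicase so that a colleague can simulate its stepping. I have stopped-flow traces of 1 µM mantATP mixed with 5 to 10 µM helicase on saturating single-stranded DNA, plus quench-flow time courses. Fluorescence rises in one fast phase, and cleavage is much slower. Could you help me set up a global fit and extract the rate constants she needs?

Most people would first fit binding followed directly by cleavage. That could give your colleague a chemical rate that really belongs to a conformational change. If cleavage and release follow that change quickly, departing diphosphate loses fluorescence at the same observed rate as the change adds it, and the two can cancel.

Before fitting, check that your product stays bound. Mix mantADP and other labeled diphosphates with helicase-DNA, fit kobs = kon[diphosphate] + koff, and confirm koff with an unlabeled ADP chase. Calculate Kd = koff/kon, then retention as [E]/([E] + Kd). At 10 µM helicase after mixing, about 90% retention requires a Kd near 1 µM.

Repeat the fluorescence and quench-flow measurements with the best-retained analog that is hydrolyzed and binds several times faster than the next step. If a slow phase tracks cleavage, test ATPγS bearing the same label, verifying negligible hydrolysis. A surviving phase whose rate plateaus with enzyme supports adding a step before chemistry.

If every product binds weakly, include release explicitly and tell your colleague that the extra step remains possible. All fitted rates are specific to the analog.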